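A norfloxacin disc is meant to show whether a related antibiotic will work against a staphylococcus: a wide enough clear zone passes. Resistant Staphylococcus pettenkoferi can pass too, probably because its normal zones are so wide that shrunken ones still exceed the genus cutoff.

Digital PCR counts inserts against a reference gene. In slow-growing bacteria, one insert near the replication origin can resemble extra copies, probably because chromosomes take longer to copy than other species' speeds suggest. Each reading relies on a standard set by different organisms.

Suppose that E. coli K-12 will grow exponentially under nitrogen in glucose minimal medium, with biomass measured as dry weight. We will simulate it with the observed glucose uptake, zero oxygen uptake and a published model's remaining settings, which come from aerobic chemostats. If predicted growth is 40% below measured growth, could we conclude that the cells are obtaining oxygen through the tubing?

The imported standard, corresponding to the cutoff and the copying speed, is ATP maintenance. A value suited to respiring cells can consume so much of a fermenter's budget that predicted growth falls by a third to a half. We could therefore see this result with perfectly tight tubing.

Fitted maintenance reaches about 70 mmol ATP/gDW/h in fast aerobic growth, probably partly through overestimated respiratory efficiency. Anaerobically it is about 20 and hardly changes with growth rate. Replace the aerobic parameters with a non-growth-associated cost near 20 and a growth-associated cost near zero, without adding the old cost back. Agreement among laboratories is incomplete, so vary both values and check predicted acetate, ethanol and formate against the culture's own rates.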